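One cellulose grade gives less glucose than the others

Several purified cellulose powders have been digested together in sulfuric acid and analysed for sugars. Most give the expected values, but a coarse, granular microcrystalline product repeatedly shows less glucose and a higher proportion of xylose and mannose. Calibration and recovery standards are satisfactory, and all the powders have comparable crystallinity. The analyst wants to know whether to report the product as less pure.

Likely cause: Dense agglomerates can outlast a one-hour swell, leaving glucan unmeasured. Crystallinity gives little warning.

Check: Centrifuge the hydrolysate and look for a pellet. Express each polymer against the starting weight as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery), with 0.90 for hexoses and 0.88 for pentoses. A sum well below 100% reveals a loss that normalised figures hide.

Remedy: Start again with ball-milled, dried powder and extend the room-temperature swell to four hours. Use triplicates of about 5 mg, each fully wetted with 50 µL of 72% (w/w) sulfuric acid and mixed occasionally. Carefully add 1.45 mL of water, autoclave with recovery standards for one hour at 121 °C, centrifuge and reanalyse.

Confirmation: This timing has little validation, so run a one-hour set and a readily hydrolysed cellulose alongside. If swelling was the problem, glucose should climb while xylose and mannose barely move. Lower xylose indicates degradation.

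If a gap persists: Around 6–7% may remain unexplained. Investigate lignin and extractives, and state whatever is still missing.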